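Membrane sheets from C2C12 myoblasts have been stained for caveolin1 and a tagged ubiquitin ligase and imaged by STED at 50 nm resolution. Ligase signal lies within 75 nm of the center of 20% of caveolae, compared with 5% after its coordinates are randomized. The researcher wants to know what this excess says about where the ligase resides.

The standard approach attributes above-chance overlap to caveolar binding, but randomization also destroys the frequent adjacency between caveolae and clathrin coats. A uniform membrane control overlooks it too.

Let f be the fraction of caveolae beside clathrin, and let N and D be the occupancies of neighboring and distant caveolae. Overall occupancy is then P = fN + (1 − f)D.

Suppose f is 0.25. A caveolar partner with N = D = 0.20 gives P = 0.20. So does a clathrin rim protein with N = 0.65 and D at the chance value of 0.05. P cannot distinguish them, but D can.

Measuring D requires labeling clathrin as a third color in the same sample and scoring caveolae individually. Signal can intrude across one caveolar radius plus the resolution, so count caveolae as distant beyond roughly 100–150 nm from clathrin edges. Vary this cutoff, which is derived but unvalidated.

Accept the ligase as caveolar if it follows caveolae, persists at distant ones, and exceeds chance and a parallel clathrin-associated reference, dynamin2. Use cavin1 to calibrate positive scoring.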